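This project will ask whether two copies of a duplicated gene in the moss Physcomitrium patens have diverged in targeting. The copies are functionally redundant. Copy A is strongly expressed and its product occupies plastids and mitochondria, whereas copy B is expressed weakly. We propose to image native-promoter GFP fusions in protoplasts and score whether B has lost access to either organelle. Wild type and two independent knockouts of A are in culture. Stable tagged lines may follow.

We will not infer loss of targeting from wild-type images alone. In Arabidopsis leaf protoplasts, native-promoter BOLA1-GFP looks exclusively plastidic, but also labels mitochondria when its more highly expressed paralog is knocked out. Moss could show the same effect, making retained targeting look like divergence.

1. The primary comparison will be native-promoter B-GFP transfected in parallel into wild type and an A knockout. The second test will be strong-promoter B-GFP in wild type. A-GFP will be the positive control for both organelles.

2. After 24 hours, we will stain with 200 nM MitoTracker Orange for 3 minutes and wash twice, first checking that this protocol suits moss.

3. We will expose for the fainter organelle, match settings between genotypes, and set thresholds from dye-only cells. Overlap will be judged in single confocal sections and reported as the fraction of positive cells.

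4. Any knockout-only signal will be retested in the second knockout to confirm that it depends on A. We will also measure B's transcript there to check for compensatory induction.

5. If either intervention reveals another organelle, we will look for B in that organelle purified from wild type. We would expect a small resident pool, but its absence in an assay sensitive enough to find one would move us toward rerouting in the knockout or spillover from overexpression.

6. Stable lines will wait for the transient results. In stable Arabidopsis seedlings, the native-promoter BOLA1 fusion is undetectable in wild type, and both interventions combined label only a few mitochondria.

Each location will be reported with its genotype and promoter. If B stays out of an organelle in all three conditions while the control labels it, we will report that as consistent with divergence. If B appears there under either intervention, we will conclude that it retains access.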